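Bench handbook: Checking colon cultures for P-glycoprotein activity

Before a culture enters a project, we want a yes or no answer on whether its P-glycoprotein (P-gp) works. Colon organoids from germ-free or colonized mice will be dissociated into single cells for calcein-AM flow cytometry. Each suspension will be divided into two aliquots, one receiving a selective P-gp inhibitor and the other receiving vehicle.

1. Load both aliquots identically and acquire live single cells at the same settings, so only the inhibitor differs.

2. Compare each inhibited aliquot with its own vehicle partner. Calcein misleads when groups differ in esterase activation or intact organoids pump into a closed lumen. Here there is no lumen, and each sample is its own hydrolysis control.

3. Read the shift as usual, because blocking a working pump lets cells retain more dye. If the inhibited aliquot is brighter, record that culture as having active P-gp.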